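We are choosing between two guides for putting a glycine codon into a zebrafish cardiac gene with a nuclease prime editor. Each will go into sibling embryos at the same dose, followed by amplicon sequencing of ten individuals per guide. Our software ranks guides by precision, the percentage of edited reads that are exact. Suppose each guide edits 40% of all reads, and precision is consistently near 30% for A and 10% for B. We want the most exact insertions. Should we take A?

Yes. The quantity you care about is exact reads out of all reads, and you can get it from the figures you propose:

Yield = fraction of all reads edited × precision.

For A, that would be 0.40 × 0.30, or 12%. For B, it would be 0.40 × 0.10, or 4%. A would give you three times as many exact insertions.

A ranking by precision can go wrong when guides differ in how much they edit overall. A guide that simply makes fewer faulty products has a smaller denominator, and scores better without supplying any extra correct alleles. An abasic spacer in a springRNA can have this effect in zebrafish embryos, where scaffold insertions fall and precision rises with no detectable improvement in yield.

In your case both guides edit 40% of reads. The denominators are equal, so precision is directly proportional to yield, and the software's order is the right one. With the difference holding across embryos as you describe, accept the ranking and go ahead with guide A.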